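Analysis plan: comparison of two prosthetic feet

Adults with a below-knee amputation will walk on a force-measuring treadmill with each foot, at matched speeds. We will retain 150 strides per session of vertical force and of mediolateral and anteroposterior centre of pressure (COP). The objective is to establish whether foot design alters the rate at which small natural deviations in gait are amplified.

Each log divergence curve, y(t), will be extended to its plateau. Its exponent will be the slope fitted between first reaching y(0) + 0.1R and y(0) + 0.9R, with R = max(y) − y(0). A uniform window could sample unlike phases, since healthy walkers' curves bend near 0.5–0.75 stride for force, 1.5–2 for mediolateral COP and later for anteroposterior COP, which periodicity does not predict. Those approximate timings are unverified with prostheses, so we will inspect every fit, vary the thresholds and withhold estimates dominated by slow growth. Conventional fits will also be reported.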